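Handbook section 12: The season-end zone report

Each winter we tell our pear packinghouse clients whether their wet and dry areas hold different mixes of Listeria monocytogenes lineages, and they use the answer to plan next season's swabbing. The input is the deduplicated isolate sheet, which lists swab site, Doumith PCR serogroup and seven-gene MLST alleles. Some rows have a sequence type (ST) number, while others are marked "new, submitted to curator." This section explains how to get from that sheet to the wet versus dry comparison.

The comparison depends on correct lineages, so settle the rows marked "new" first. The usual conversion of IIb and IVb to lineage I, and IIa and IIc to lineage II, assumes that lineages III and IV are absent. The PCR cannot establish that.

1. Give established STs their known lineages. They need no tree.

2. Compare each new profile with known profiles. One that shares six alleles with a member of an established clonal complex joins that complex and normally shares its lineage. One that differs from every known ST at two or more loci is a singleton and needs placement.

3. Hold singletons out of the lineage totals. For IIb, enter "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)." Some lineage III strains carry the IIb marker ORF2819, and lineage III can be common in fruit packinghouses. Repeating the PCR will not help, because the marker really is there.

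4. Build a neighbor-joining tree with references from all four lineages, since an isolate cannot cluster with a lineage you left out. Use core-genome MLST allele differences if you have genomes. Otherwise, concatenate and align the seven MLST sequences.

5. Assign each singleton to the lineage it clearly clusters with. If support is weak or loci disagree, sequence the genome. Novelty alone does not prove lineage III, and IIb still usually means lineage I.

6. Where tree and serogroup conflict, follow the tree, which reflects ancestry. Keep the PCR pattern in its own column and infer no serotype from it.

7. Tabulate wet and dry areas by all four lineages, listing unresolved isolates separately. Lineage III counted as lineage I could create or conceal a difference between zones. The general error rate is unknown, so check the isolates themselves instead of applying a correction factor.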